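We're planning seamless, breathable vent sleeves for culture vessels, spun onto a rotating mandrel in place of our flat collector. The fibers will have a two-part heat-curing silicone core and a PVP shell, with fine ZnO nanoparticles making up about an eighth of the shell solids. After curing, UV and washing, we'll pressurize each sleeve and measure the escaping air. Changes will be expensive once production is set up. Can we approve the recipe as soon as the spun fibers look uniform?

No. Expect nearly airtight sleeves despite uniform fibers. With Sylgard 184 cores, that much shell ZnO all but stops airflow after processing, and much of it washes off. Attaching it afterward retains more and generally keeps mats breathable.

Check your silicone by measuring several fully washed sleeves spun with ZnO and several without. If their airflow matches, keep your recipe. If the loaded sleeves choke, spin without particles, cure and wash, then attach ZnO from isopropanol under 365 nm light at 5 mW/cm² for two hours, and remeasure before approving production.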